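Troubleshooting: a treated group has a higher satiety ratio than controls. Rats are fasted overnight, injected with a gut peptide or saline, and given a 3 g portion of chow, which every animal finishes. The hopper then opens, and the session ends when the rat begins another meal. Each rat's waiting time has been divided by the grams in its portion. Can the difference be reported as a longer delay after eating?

Yes. The ratio misleads when animals eat successive meals of varying size, because leftover food adds to fullness and division mixes baseline waiting with the delay due to food. Such records call for regressing intervals on fullness reconstructed with an emptying model. Here, however, each rat eats the same 3 g after a fast. There is no earlier meal to carry forward, and dividing by three only changes the scale. Compare the groups as planned, and report the difference, with its confidence interval, as applying to this portion in fasted rats.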